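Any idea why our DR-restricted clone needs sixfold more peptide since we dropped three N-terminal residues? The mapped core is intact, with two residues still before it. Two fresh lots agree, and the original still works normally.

My best bet is that you've cut off useful flank. Your peptide now starts at P-2, two residues before the core, but native residues at P-3 and P-4 can add severalfold to potency. How far that holds for DR epitopes is uncertain, so test it on yours. Your lot comparisons make a bad synthesis unlikely.

- The shorter peptide may bind DR less stably, having lost contacts and gained a charged amino group near the groove. Acetylation removes the charge but can't replace the lost side chains.
- Aminopeptidases in serum or on presenting cells may now reach essential residues sooner. Acetylation protects against that.
- The clone may sense the deleted residues or their effect on the nearby flank, in which case you'll need them back.

I'd order the acetylated short peptide and versions with one and two residues restored, keeping the C-terminus identical. Add one with glycines at P-4 and P-3 to separate length from side chains. Titrate these beside both current peptides in threefold molar steps and compare EC50s and plateaus, since trimming can also lower the maximum.

Rescue by acetylation points to charge or trimming. If the gap also closes with a short, serum-free pulse on fixed cells, trimming is likelier, although fixation may leave some surface peptidase activity. If only native residues restore full activity, a DR competition assay will separate weaker binding from poorer recognition.

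Check whether the new first residue is glutamine, which can cyclise in every lot. If you just need a working reagent, keep the original, and leave four native residues before the core in future designs unless a shorter version matches the whole curve.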